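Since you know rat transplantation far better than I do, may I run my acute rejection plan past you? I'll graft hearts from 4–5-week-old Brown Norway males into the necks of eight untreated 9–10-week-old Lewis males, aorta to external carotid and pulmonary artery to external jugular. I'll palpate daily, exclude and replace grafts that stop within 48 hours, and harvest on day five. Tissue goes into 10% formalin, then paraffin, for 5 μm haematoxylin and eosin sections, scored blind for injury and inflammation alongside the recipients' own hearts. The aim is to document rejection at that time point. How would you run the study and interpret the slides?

Brown Norway into Lewis crosses a full MHC mismatch, and untreated hearts usually stop at around six to eight days, so I expect day five to catch established rejection in grafts that are still beating.

My main question is whether surgery could mimic that picture, since the native hearts undergo neither ischaemia nor handling. With a short cold ischaemic period, surgical injury usually leaves epicardial inflammation, suture reactions and small patches of healing necrosis. To mislead me, it would have to produce widespread lymphocytic infiltration with myocyte damage and endothelialitis, which is unlikely in a graft that has beaten well. Your 48-hour exclusion also removes the major technical failures. Lewis-to-Lewis grafts would be needed to measure the surgical share of the injury score, but rejection this pronounced is recognisable without them.

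I would run it as planned, keeping ischaemia short and consistent, recording beat strength and exclusions, and checking the anastomoses at harvest. I would fix transverse mid-ventricular slices for 24 to 48 hours and score myocardium away from sutures and the epicardial surface, recording sharply bounded infarcts and chamber thrombus separately. I expect perivascular and interstitial mononuclear infiltrates, oedema and multifocal myocyte damage, with vasculitis or haemorrhage in the worst grafts, while native hearts should look essentially normal. I would read that as moderate to severe acute cellular rejection, roughly ISHLT grade 2R to 3R.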